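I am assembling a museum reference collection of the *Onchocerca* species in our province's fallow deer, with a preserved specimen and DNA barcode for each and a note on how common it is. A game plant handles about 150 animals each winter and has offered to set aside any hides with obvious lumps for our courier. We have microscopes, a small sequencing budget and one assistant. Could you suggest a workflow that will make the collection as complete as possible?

The most useful change is to send your assistant to the skinning line. In red deer, *O. jakutensis* nodules come off with the hide, while most *O. flexuosa* nodules stay in the fascia of the back muscles. A courier collecting hides could thus leave an entire species behind. The evidence is thin and may not carry over to fallow deer, so this plan includes a check.

1. Arrange access before trimming, and label each hide to match its carcass. Choose animals by a fixed rule, such as every third one. Extra lumpy animals can supply specimens, but exclude them from prevalence estimates.

2. Inspect the inner hide, concentrating on the lower back and thighs. Then inspect the carcass fascia from shoulder blades to sacrum, and the thighs.

3. Store nodules separately, noting animal, surface and body region. Mark any surface you could not see as unexamined.

4. To include species that form no nodules, cut skin pieces of roughly 8 by 10 cm from the carpal joints and sternum. Methylene blue reveals free worms, although digesting shaved skin with subtilisin is more reliable.

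5. Identify worms from every tissue by morphology and mitochondrial nd5 or cox1 sequencing. Do not name them by location, since even *O. jakutensis* can lie free over the sternum. Keep unmatched specimens, as species such as *O. garmsi* may lack reference sequences.

6. Tabulate species against surface to learn whether skinning at this plant divides them.

7. Calculate each prevalence from the systematically chosen animals examined in the appropriate tissue. If none of n animals is positive, the upper 95% limit is about 3/(n × s), where s is the chance of detecting an infected animal. Give no limit where s is unknown and possibly near zero.

If the plant refuses carcass access, label the collection as hide-derived and make no claim that it is complete.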